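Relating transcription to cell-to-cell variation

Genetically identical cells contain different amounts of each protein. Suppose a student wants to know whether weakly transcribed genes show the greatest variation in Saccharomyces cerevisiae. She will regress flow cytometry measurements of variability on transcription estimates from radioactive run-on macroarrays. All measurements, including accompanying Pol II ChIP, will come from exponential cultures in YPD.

Subtract the difference between the run-on and ChIP length curves before fitting the regression. On these yeast arrays, run-on signal declines with ORF length more steeply than ChIP, even after genomic DNA normalization, so an apparent transcription effect could partly be a length effect.

Convert DNA-normalized run-on and ChIP values to log2, then to z-scores. Within each probe design, fit both against length by lowess, starting with a 20% span. Calculate run-on z − (run-on curve − ChIP curve) for every gene. Regress variability on this corrected score, and show the uncorrected regression beside it.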